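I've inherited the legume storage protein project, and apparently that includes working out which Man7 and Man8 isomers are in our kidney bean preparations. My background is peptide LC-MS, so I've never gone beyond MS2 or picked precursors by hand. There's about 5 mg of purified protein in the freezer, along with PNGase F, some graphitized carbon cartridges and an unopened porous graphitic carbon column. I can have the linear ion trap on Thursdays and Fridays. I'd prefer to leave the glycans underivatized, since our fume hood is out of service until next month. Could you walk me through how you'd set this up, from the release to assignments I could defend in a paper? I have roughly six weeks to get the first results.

I'd separate the native glycans on your carbon column and use negative ion MS2, which is close to your peptide workflow and needs no derivatization. Order ribonuclease B for practice and defined Man7 and Man8 isomer standards now.

- In week one, denature 200 µg of protein in 0.5% SDS and 40 mM DTT at 95 °C for ten minutes. Cool, dilute twofold into pH 7.5 buffer with 1% final NP-40 to protect the enzyme, and digest overnight with PNGase F at 37 °C. Check for a gel shift, and process ribonuclease B alongside.
- Condition a cartridge with 80% acetonitrile, then water. Load, wash with water, elute with 25 to 40% acetonitrile and dry.
- In week two, try 2 to 25% acetonitrile over an hour in 10 mM ammonium bicarbonate, injecting glycans from 5 to 10 µg of protein. Target m/z 778.3 and 1557.5 for Man7, and 859.3 and 1719.6 for Man8 (doubly and singly charged). Start with a 2 m/z window and 35% collision energy.
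- In weeks three and four, run the standards and three independent releases, leaving two weeks for repeats and analysis.

Read the D ions and their water losses first. Pairs at 647/629, 809/791 and 971/953 indicate three, four and five mannoses on the 6-arm, respectively. Some isomers share a pair, so a defensible assignment also needs a matching spectrum and coelution with a spiked standard. Report anything short of that as tentative.

The main trap is that carbon separates anomers, so one isomer can give two peaks. Collect a doubtful peak, leave it overnight and reinject it, since an anomer will regenerate both. If overlap remains troublesome, borohydride reduction in a borrowed hood merges each pair and adds 2 Da.

For an isomer with no matching standard, collect the peak and infuse it for sodium adduct MSn (1581.5 or 1743.6), following the published high mannose decision trees from Chi-Kung Ni's group. Only then would you need to pick precursors by hand.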